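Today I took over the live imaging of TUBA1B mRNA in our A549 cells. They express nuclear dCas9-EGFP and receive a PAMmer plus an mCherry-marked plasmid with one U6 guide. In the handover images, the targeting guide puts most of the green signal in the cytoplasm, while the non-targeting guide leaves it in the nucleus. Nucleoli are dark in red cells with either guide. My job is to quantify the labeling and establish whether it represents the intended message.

The usual approach is to use a single guide cassette, and its weakness is that it can supply too little guide for strongly expressed dCas9. When that happens, unloaded protein piles up in nucleoli and even an abundant message can remain invisible. That would call for three to six cassettes and, ideally, lower, inducible dCas9 expression.

Our nucleoli, however, are dark with both guides, and the targeting guide already moves most of the fluorescence out of the nucleus. Guide supply is evidently adequate in this setup. I will keep the plasmid and the line and do the standard measurements.

First, I will transfect targeting and non-targeting plasmids side by side with the PAMmer, using the established amounts. I will include a dish without guide to see how much protein reaches the cytoplasm unaided.

Second, I will image after about 24 hours with fixed settings and no saturated pixels. I will pick about 100 cells per condition by mCherry alone, so that the green pattern cannot bias my choice.

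Third, I will measure the mean intensity of each cytoplasm, each nucleus and a cell-free background area. My readout is (cytoplasm − background)/(nucleus − background). The targeting ratio should exceed the control across independent transfections.

Fourth, I need to establish which RNA the protein is following, since leaving the nucleus does not tell me that. I will check colocalization with TUBA1B smFISH and try a guide with a PAM-proximal mismatch, which should weaken the signal. A distal mismatch might be tolerated and would make a poor test.

Finally, I will compare target RNA and protein levels in labeled and control cells to confirm that the probe leaves them unchanged.

If those checks pass, I will report the labeling as specific and carry on with one cassette. I will look at the nucleoli again whenever we change the line or promoter.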